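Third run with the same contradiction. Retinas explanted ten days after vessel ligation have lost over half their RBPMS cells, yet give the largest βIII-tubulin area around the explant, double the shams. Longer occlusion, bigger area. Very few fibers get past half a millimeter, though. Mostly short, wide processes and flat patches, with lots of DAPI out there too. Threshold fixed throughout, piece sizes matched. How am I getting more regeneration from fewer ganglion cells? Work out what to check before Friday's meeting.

You're probably measuring glial migration. Flat patches with nuclei, increasing with occlusion time, fit Müller cells and astrocytes, which migrate out more after ischemia and can express βIII-tubulin. Short sprouts from surviving neurons are my second guess.

First restain existing coverslips for GFAP and vimentin and check the overlap by confocal. Double-positive profiles would mean glia, even without a visible nucleus, while thin, GFAP-negative, neurofilament-positive fibers traceable to the explant would support sprouting. Axons often run along glia, so don't simply subtract GFAP-positive pixels.

Meanwhile, use your current images to plot outside nuclei against tubulin area and count fibers crossing 250 and 500 µm, blinded. Treat these counts as provisional until you confirm the fibers are GFAP-negative. Report them per animal, both raw and per surviving RBPMS cell, since the survivors could still be growing better.

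On Friday, show the overlays and counts, and call it increased tubulin-positive area that may reflect glia, axons or both, with regeneration unproven.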